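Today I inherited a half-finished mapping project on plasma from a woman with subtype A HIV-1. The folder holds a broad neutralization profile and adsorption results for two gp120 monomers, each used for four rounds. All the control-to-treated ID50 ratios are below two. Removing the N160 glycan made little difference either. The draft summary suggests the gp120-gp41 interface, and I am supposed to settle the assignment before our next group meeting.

The interface was reached by elimination, so I need to ask what has really been eliminated. Poor depletion makes the CD4-binding site provisionally unlikely. It leaves the N332 supersite wide open, because something like half of the broad plasmas that depend on it may hold their titer after monomer adsorption.

My first plates will therefore compare parental pseudoviruses with single and double knockouts of the supersite glycans. I want the doubles in case her antibodies switch to a nearby glycan. I will use five strains she neutralizes, drawn from several subtypes, and calculate parental ID50 over knockout ID50. If four or five show clear losses, I will trust that over the bead data.

The apex is also unfinished, since many apex responses ignore N160. I will add positions 166, 169 and 171, then try interface mutants and gp41 peptide competition for anything unexplained. The size and consistency of the losses will decide my call.

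Not every lab sees N332 activity escape adsorption, so I will check our other donors' paired results. Without isolated antibodies, my slide should claim only dependence on a site.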